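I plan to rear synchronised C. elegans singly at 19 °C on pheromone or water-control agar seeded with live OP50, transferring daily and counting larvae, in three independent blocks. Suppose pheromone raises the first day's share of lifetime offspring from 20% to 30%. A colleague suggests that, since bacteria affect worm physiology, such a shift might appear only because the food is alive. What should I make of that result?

Live OP50 does influence worm physiology, but both groups eat it, so its general effects on nutrition and development are already in the control's 20%. With the same culture, seeding and temperature, what differs between the plates is the pheromone.

For your colleague to be right, the bacteria would have to modify the pheromone, respond to it, or put the worms in a state where they can respond. Worms sense pheromones directly through their chemosensory neurons, so no bacterial intermediary is needed. Even if one were involved, adding pheromone would still be what caused the shift. Killed food would address that separate question of mechanism, while also changing nutrition and reproductive timing. Live OP50 is the standard diet and suits your question.

If the rise from 20% to 30% is consistent across your three blocks, conclude that pheromone shifts reproduction earlier under standard culture conditions, increasing the first day's share of the brood by half.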